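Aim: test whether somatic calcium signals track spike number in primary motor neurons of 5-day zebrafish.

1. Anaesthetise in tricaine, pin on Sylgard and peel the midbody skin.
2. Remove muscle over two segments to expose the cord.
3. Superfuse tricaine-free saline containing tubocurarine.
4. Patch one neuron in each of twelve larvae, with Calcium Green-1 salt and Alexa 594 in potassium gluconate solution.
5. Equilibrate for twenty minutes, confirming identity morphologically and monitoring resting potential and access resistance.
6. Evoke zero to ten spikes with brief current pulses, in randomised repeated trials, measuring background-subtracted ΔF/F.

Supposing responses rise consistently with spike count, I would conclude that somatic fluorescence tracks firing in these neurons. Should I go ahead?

What could make fluorescence climb with spike count without reflecting firing? Movement comes to mind, since stimulating a motor neuron can contract the remaining muscle, and more spikes would shift the soma further. Tubocurarine blocks that transmission, however, and Alexa 594 provides a calcium-insensitive image in which displacement would be apparent. Residual tricaine could suppress sodium spikes, but it is washed out, and the electrode shows whether each spike actually occurs.

A subtler possibility is that the current pulses admit calcium themselves, because pulse number and spike number rise together. With brief pulses, though, the cell spends little time depolarised below threshold, and the action potential should open far more calcium channels than the approach to it. I would worry more about long current steps. Here I expect a minor contribution, unlikely to create the whole relationship.

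Then I consider the dye. Calcium Green-1 binds calcium tightly, so it buffers transients and may begin to saturate towards ten spikes. That would flatten the response rather than manufacture a consistent rise, and you are not claiming linearity or native calcium kinetics. The salt is delivered through the pipette and does not readily cross membranes, so neighbouring cells should contribute little, while background subtraction handles spilled dye. Continued loading, bleaching and rundown could change the amplitude over time, but equilibration and recording checks limit these problems, and randomised order stops drift from masquerading as a spike count effect.

Lastly, I check the reach of the conclusion. These recordings would not provide a calibration for another indicator or for natural swimming, when synaptic input may add calcium. Your claim is narrower, and it concerns morphologically identified cells whose firing you measure directly.

I would go ahead as planned. If responses rise consistently, I am fairly confident that the risk of artefact is low and that somatic fluorescence tracks firing in these neurons under your recording conditions.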